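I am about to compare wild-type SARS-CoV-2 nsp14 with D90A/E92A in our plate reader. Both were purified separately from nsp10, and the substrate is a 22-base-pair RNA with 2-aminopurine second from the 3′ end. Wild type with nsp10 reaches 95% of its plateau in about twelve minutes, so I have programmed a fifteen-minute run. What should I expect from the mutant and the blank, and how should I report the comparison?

A fifteen-minute run could label the mutant dead while it is still in its lag. Your reporter needs two excisions, and slower catalysis should lengthen that delay.

Expect a flat blank, but leave the mutant prediction open. It may lag and then rise slowly with nsp10, or it may stay flat. The evidence for activity with 2-aminopurine is thin, and other laboratories detect none by FRET or gels even with ample enzyme. The disagreement is unexplained, so run this pilot.

1. Combine 10 µM duplex, 0.1 µM nsp14, 1 µM nsp10, and 2 mM magnesium at 30°C. Excite at 310 nm and read at 380 nm.
2. Read well beyond the wild-type plateau, for perhaps two hours. Conversion is roughly 1 − exp(−3rt/T), where r is the relative rate, t is elapsed time, and T is the time wild type takes to reach 95%. With your timing, a hypothetical mutant with 5% activity would be about half finished in an hour.
3. Include nsp10 alone, each nsp14 variant alone, and both mixtures at matched concentrations. These wells matter most if the mutant rises. Activity appearing only on mixing supports intrinsic catalysis, whereas comparable activity from a single component suggests contaminating RNase. Wild-type carryover would also depend on mixing, so this test cannot exclude it.
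4. Set zero with substrate lacking enzyme. Calculate conversion as (F − F_RNA)/(F_free − F_RNA), using equimolar intact RNA and free reporter.
5. Compare the lags and the subsequent linear slopes per unit enzyme. Late endpoints can understate the defect because a slow mutant keeps working after wild type runs out of substrate.
6. Check the same preparation by FRET or on a gel.

Report activity as detected or not detected, with your concentrations, reporter position, read time, and detection limit.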